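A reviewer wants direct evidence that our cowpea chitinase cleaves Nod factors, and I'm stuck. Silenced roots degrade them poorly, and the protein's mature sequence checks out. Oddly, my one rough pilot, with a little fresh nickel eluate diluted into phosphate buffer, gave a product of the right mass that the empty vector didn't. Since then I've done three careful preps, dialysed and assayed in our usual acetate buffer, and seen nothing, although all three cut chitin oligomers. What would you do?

I would go back to the pilot conditions. A chitinase can look inactive on Nod factors after routine purification and an acidic assay while still cutting chitin oligomers, so your negatives may be false. My first bet is pH, since phosphate plus eluate was probably much less acidic than your acetate buffer, but handling could also be responsible.

Purify well away from the tagged protein's isoelectric point, at pH 7.5 for a pI near 9. Immediately mix half the eluate with an equal volume of glycerol and bring it to pH 7 with 500 mM sodium acetate, pH 4. Assay it fresh in 25 mM potassium phosphate, pH 7, with 60 µM Nod factor for 12 hours at 37 °C, diluting strongly to lower the imidazole.

Dialyse the other half as usual, then assay both halves in both buffers at equal protein concentration, with chitin oligomer and empty-vector controls.

1. If both halves work only in phosphate, it is pH or buffer. Test pH 5 to 8 with overlapping buffers to separate these.
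2. If only undialysed enzyme works, suspect a lost component or damage during dialysis, and skip that step. To find out why, add glycerol, salt, imidazole and low micromolar nickel separately, and try rapid desalting.
3. If only the immediate assay works, the activity is unstable, so purify and assay on the same day.

For the reviewer, show a time course, confirm the product by MS/MS and include a catalytic glutamate mutant purified identically. That also excludes a contaminant, which the empty vector alone cannot fully do.

If the pilot won't repeat, express the protein in Nicotiana benthamiana, or test whether adding it to silenced root exudate restores cleavage, in case it needs plant processing or a partner.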